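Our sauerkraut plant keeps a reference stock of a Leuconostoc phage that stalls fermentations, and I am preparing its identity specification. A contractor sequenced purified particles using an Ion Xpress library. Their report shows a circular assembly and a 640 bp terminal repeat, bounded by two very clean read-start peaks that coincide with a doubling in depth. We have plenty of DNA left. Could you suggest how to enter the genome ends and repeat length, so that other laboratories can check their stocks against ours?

For now, enter 640 bp as a likely minimum and mark both ends as approximate, noting that either could lie about 75 bp further out. A library that underrepresents terminal DNA moves the peaks and the depth change inward together, so even a clean report can understate the repeat. Another laboratory could then reject an identical stock.

Use your spare DNA to settle the specification.

1. Design an outward-facing primer inside the repeat for each end, 150–250 bp from the reported peak.
2. Request run-off Sanger reads directly from the virion DNA, without PCR, continuing well past both peaks.
3. Find where each trace loses about half its height and shows an untemplated A. One repeat copy stops there while the other continues. Record the base before the A.
4. Recalculate the length from those positions.

Test both sides, because one can be exact while the other falls short. The 75 bp figure comes from sparse evidence, so it is unsuitable as either a correction or an acceptance tolerance.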